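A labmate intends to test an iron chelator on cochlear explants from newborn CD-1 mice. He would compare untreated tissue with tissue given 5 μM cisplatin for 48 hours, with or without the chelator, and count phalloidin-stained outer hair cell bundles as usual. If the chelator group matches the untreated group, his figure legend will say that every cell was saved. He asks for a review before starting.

Matching bundle counts would not justify that legend. In this preparation, that cisplatin exposure leaves somewhat under one outer hair cell in ten with a bundle but no detectable body, and phalloidin alone scores it as intact. Whether the chelator prevents this is an open question.

He should also label bodies, using 1:1000 rabbit anti-myosin VIIa and then 1:500 Alexa Fluor 488 anti-rabbit on fixed, permeabilized tissue. In all three groups, he should count cells with both bundle and body over equal, matched stretches, and base any claim of full protection on those counts.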